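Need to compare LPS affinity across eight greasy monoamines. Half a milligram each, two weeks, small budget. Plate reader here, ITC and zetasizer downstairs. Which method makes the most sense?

I'd use BODIPY TR cadaverine displacement on your plate reader. It's cheap, needs only micrograms, and can rank all eight within a week. LPS quenches the probe, so fluorescence rises as your amine displaces it.

1. Make 10 mM stocks in DMSO, dissolving in the original vial if the mass is known. At a molecular weight of 300, half a milligram gives about 165 µL, and each curve takes only 2 to 3 µL.
2. Start with final concentrations of 5 µM probe and 10 µg/mL LPS in 50 mM Tris, pH 7.4, using 100 µL per well in black, low-binding plates. Stick to one LPS batch, vortexed and bath sonicated.
3. Run a pilot with polymyxin B, adjusting the LPS until it quenches at least half the signal and polymyxin restores most of that.
4. Test ten twofold dilutions from 100 µM in triplicate, trying two compounds first and shifting the range down if they peak early. Dilute in DMSO first, since greasy amines get lost on plastic during aqueous transfers, and keep every well at 1% DMSO.
5. Include buffer, probe alone, probe plus LPS, and polymyxin on every plate. Also run each compound with probe but no LPS to catch optical interference.
6. Read after 30 minutes in the dark, with excitation near 580 nm and emission near 620 nm, then repeat on two more days.

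Rank apparent affinity on the rising part of the curves, at matched molar concentrations or by the concentration giving a fixed response, such as 25% of the polymyxin maximum. Report EC50 and maximum displacement only where there's a true plateau. Greasy monoamines can peak and then fall, sometimes from about twice the MIC, probably because mixed micelles with LPS quench the probe again, which the LPS-free control would miss. Show any falling points, but leave them out of fits and don't treat the peak as saturation.

Use the zetasizer in week two to check odd curves for aggregation. It's also your fallback if compounds interfere with the dye, because you can follow LPS charge neutralisation by zeta potential. I'd save ITC for one or two soluble compounds, and only if you need thermodynamics, since it uses much more material and heats from micelle breakup and DMSO mismatch can swamp the binding.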